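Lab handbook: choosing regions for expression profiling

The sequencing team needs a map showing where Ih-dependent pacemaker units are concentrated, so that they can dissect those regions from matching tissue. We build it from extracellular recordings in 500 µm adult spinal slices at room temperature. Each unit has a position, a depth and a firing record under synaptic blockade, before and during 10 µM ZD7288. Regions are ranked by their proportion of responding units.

1. Voltage-clamp Ih at matching depth, temperature and flow, and choose the exposure where 1 − I(t)/I(baseline) plateaus near one. Firing alone can conceal incomplete block.
2. Without calibration, allow 90 minutes, because block can take 70–90. This estimate rests on scant evidence.
3. Map units as responders when firing in the final five minutes is at most 20% of control, since block is fullest then.
4. Leave brief applications out of the ranking. Deep cells may look falsely resistant, sending the wrong regions for sequencing.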